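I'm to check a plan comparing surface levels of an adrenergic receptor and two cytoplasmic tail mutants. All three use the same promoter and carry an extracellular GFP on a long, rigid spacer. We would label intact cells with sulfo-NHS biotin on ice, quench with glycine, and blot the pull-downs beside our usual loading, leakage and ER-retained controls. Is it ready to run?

One labeling chemistry will stand for amount, which goes wrong when the label can't get at its sites. I remember that Basigin in fly larval skin can escape antibody staining after fixation, possibly because its binding site becomes covered. The nearer example is mouse TMC1, which barely biotinylates at the surface and needs membrane colocalization and fractionation instead. Its few outer lysines are probably pressed against the membrane or salt-bridged.

For that to happen here, the receptors would have to lack reachable amines. Yet GFP has many lysines facing the solvent, and every construct holds it outside the cell, clear of the bilayer. The tail mutations leave it untouched. Each arriving receptor therefore offers the same ample supply, and I'll run the biotinylation as written.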